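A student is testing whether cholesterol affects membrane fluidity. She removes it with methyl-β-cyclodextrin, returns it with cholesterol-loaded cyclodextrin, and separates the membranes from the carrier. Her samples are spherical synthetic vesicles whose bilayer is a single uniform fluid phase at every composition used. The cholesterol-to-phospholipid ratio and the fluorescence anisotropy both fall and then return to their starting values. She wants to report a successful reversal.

Question 1. How is add-back normally verified, and when does that fail?

Answer. One assays total cholesterol. In red cells this can conceal missing rim domains, which must be counted by live imaging.

Question 2. Does that concern apply to her samples?

Answer. It does not. Uniform, single-phase spheres have neither a rim nor domains to rebuild.

Question 3. How should she proceed?

Answer. She should confirm that the restored ratio and anisotropy fall within the variation of untreated vesicles at the same temperature, and then report the reversal without imaging.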